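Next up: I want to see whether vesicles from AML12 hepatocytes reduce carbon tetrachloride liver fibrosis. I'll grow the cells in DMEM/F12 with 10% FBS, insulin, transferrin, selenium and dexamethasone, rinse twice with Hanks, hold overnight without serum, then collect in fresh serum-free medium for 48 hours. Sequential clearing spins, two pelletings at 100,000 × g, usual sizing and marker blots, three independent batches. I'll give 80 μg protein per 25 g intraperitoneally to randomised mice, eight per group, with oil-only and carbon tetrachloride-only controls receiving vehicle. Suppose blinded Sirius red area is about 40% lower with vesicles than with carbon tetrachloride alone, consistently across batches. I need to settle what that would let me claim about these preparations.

I start with the state of the cells, which will have spent well over two days without serum by harvest. That could change how many vesicles they release and add material from dying cells. But I am dosing by protein, so a change in release rate mainly affects yield. Altered cargo would matter if I claimed that normal hepatocytes release the same thing in vivo, but it cannot undo an effect of the preparations I actually injected. I would record viability at harvest and describe them as coming from serum-deprived cells.

Next I wonder about carry-over from the growth medium, especially dexamethasone and serum components. Two rinses, a discarded overnight medium and two pelletings should dilute free steroid far below an active dose, even if the collection medium retains the supplements, and leave little bovine material. Neither is a likely cause of a 40% reduction.

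Ultracentrifugation does also collect protein aggregates and other particles from the cells themselves. Sizing and marker blots establish that vesicles are present without showing that they carry the activity. This is a real limit on attribution, but it doesn't weaken the comparison between preparation and vehicle. The oil-only group establishes that fibrosis was induced, and agreement across three batches argues against a fluke preparation.

I could therefore claim that vesicle-enriched preparations from serum-deprived AML12 cells, given intraperitoneally at 80 μg protein per 25 g, reproducibly reduced Sirius red collagen area by about 40% in this carbon tetrachloride model. If dosing overlaps the carbon tetrachloride, I would call that attenuation of fibrosis, which could include reduced injury, without claiming reversal. To go further and credit the vesicles themselves, I would compare density-purified or size-exclusion fractions with vesicle-depleted material.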